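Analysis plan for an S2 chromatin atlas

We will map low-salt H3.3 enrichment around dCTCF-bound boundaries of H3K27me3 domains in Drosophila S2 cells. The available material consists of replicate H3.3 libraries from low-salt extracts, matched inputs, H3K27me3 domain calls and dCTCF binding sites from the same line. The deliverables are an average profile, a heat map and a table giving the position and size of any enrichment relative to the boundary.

The analysis will use standard enrichment profiling. Extra measurements become necessary when an H3.3 peak at these boundaries is taken as evidence of faster nucleosome replacement, because in S2 averages, metabolic labeling of new histones dips where low-salt H3.3 peaks. The atlas describes only the location and amount of enrichment. Since it infers no rate, the existing libraries are sufficient.

1. Align the H3.3 and input reads to the same genome assembly, apply identical quality filters, and confirm that the replicates agree.

2. Take the edges of the H3K27me3 domains and retain those with a dCTCF site within 1 kb. This keeps other boundary classes and distant dCTCF sites from blurring the profile.

3. Center each region on its boundary and orient it with repressed chromatin on the left and active chromatin on the right. Without this step, a feature on one side would be split between both.

4. Normalize for sequencing depth and calculate the log2 ratio of H3.3 to input in equal bins, extending far enough to include both flanks.

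5. Average across boundaries separately for each replicate. Plot the mean profile with the spread among replicates, and draw the heat map from the same oriented regions.

6. Tabulate the position of the maximum and its height relative to each flank. The average peak is expected just on the active side of the boundary.

7. State the cell line, extraction conditions, normalization and number of boundaries in the legend, so that readers know exactly what was mapped.

We will report the peak as measured, under the heading "Low-salt H3.3 enrichment at dCTCF-bound boundaries in S2 cells," and proceed without a labeling experiment.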